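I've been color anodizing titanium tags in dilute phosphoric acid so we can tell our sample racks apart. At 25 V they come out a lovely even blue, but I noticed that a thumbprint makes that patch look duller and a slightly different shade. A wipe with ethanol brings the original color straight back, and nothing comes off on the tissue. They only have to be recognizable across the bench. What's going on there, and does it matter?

Nothing is wrong, and it doesn't matter for rack tags. You're seeing a film of skin oil sitting on an intact oxide.

The blue is an interference color. At 25 V you grow a transparent oxide a few tens of nanometers thick, and light reflected from its surface interferes with light reflected from the metal underneath, suppressing some wavelengths. A thumbprint adds an uneven transparent layer that changes the optical path and weakens the reflection at the oxide surface, so the patch shifts in shade and looks duller. Ethanol removes the oil, and there is too little of it to show on the tissue. The color coming straight back tells you the oxide hasn't changed.

Keep making them the same way, and wipe them whenever the smudges bother you. If you add more colors, choose well separated ones, such as bronze at around 10 to 15 V and yellow at around 50 to 55 V, so a fingerprint can't make one rack look like another.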